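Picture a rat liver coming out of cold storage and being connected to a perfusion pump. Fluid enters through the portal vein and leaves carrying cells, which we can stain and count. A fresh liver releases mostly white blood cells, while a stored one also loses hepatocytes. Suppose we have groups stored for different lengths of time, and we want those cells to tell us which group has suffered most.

Most of you would catch the first fluid out. Do that, and the worst organs may look almost healthy, because their intact hepatocytes only emerge with continued perfusion. Moderate injury can give a reading many times higher. So let the first 100 ml go, recirculate about 400 ml for three hours, and sample the mixed pool before you flush. Now divide hepatocytes by all nucleated cells. You have included the late arrivals, and a larger share points to a more injured group. The evidence is still slim, so check your ranking against enzyme leakage.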